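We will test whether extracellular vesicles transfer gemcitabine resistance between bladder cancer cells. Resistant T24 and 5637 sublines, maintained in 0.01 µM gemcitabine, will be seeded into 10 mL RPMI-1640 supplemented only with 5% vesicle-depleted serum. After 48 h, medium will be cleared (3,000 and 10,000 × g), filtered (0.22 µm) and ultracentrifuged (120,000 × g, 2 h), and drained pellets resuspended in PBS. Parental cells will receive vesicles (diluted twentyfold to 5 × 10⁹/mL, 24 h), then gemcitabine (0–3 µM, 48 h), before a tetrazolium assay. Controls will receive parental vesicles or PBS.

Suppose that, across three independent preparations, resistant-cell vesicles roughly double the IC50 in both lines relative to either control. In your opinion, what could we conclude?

Your maintenance gemcitabine could in principle precondition the recipients, but the collection medium contains no added drug. Even if it held the full 10 nM, the twentyfold dilution alone would leave 0.5 nM, and draining and resuspending the pellet would cut that by roughly another tenfold or more. The vesicles' tiny combined volume should carry very little besides. That is an implausible cause of a doubled IC50.

The serum, filter, tubes and PBS are shared with your parental-vesicle control, so their effects should largely cancel. Ultracentrifugation does also pellet some non-vesicular material, which could differ between sublines. It would have to carry most of the activity to overturn your reading, which is possible but less likely.

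Vesicles might also change growth or tetrazolium reduction. A uniform signal increase cancels when you normalise each curve to its own drug-free wells, and growth slowing sufficient to double the IC50 should show in those wells.

You can reasonably conclude that vesicle preparations from resistant cells transfer about twofold lower gemcitabine sensitivity to both parental lines at this dose. That does not identify the cargo or show lasting resistance. Activity tracking with vesicles through size-exclusion or density separation would strengthen the attribution.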